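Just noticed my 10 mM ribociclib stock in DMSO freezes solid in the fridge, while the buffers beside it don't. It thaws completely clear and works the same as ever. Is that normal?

Yes, that's normal. DMSO freezes at about 18.5 °C, so it goes solid in the fridge while aqueous buffers stay liquid. Since your stock thaws clear and works as before, carry on using it.

Let it thaw fully and reach room temperature before opening, because DMSO readily absorbs moisture, then vortex and spin it briefly. For long-term storage, keep small, tightly capped aliquots at −20 or −80 °C to avoid repeated thawing.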